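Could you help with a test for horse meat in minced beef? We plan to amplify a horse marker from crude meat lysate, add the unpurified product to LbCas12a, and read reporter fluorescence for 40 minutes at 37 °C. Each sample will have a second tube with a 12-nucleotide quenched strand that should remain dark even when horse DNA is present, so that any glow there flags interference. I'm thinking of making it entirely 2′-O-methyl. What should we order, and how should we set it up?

Order that strand with locked nucleic acid (LNA) at all 12 positions. Activated LbCas12a still cleaves short, fully 2′-O-methyl reporters, so a true horse-positive sample could light your second tube and be rejected as interference. Switching to phosphorothioate leaves the same weakness.

Complete protection by full LNA is known for short strands with LbCas12a in clean reactions. Labs don't all get the same results, and meat lysate goes beyond those conditions, so take it as your starting design and qualify it this way.

1. Inspect the order for any remaining DNA positions. Partial LNA can slow cleavage or move the cut, and a poor pattern can lose half or more of the strand in about two hours.
2. Obtain a plain DNA counterpart with the same dye and quencher.
3. In clean buffer, run each strand with LbCas12a and crRNA, both with and without horse target. Read for two hours, comfortably beyond your 40 minutes.
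4. Repeat those four reactions with material from pure beef carried through your entire workflow, spiking horse amplicon into the target tubes. This is the comparison that matters most for your test.
5. Accept the LNA strand if it holds its no-target baseline while plain DNA rises with target. If DNA fails to rise, restore enzyme activity before judging protection. If LNA brightens in the beef material even without target, clean up the extract and repeat.
6. To confirm physical survival, incubate 500 nM strand with 50 nM LbCas12a, 50 nM crRNA and 20 nM target at 37 °C. Heat timed aliquots at 65 °C for 10 minutes, then run a 20% polyacrylamide, 8 M urea gel. You want the full-length band to persist with no fragments.

Drop the 2′-O-methyl design, and put the all-LNA strand in your second tubes once it passes in the beef background.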